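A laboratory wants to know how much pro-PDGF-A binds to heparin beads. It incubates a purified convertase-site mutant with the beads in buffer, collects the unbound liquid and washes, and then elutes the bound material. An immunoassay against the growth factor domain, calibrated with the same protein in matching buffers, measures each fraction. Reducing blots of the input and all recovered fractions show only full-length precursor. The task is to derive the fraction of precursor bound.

Begin with what the antibody counts. If a sample contains an amount P of precursor and M of mature protein, the assay reports T = P + cM, where c is the relative response to the mature form. Reading T as precursor requires M to be negligible.

A mutation alone cannot guarantee this. Cells differ in their proteases, so GDF15 R193A, which resists processing in SW480, still gives a mature-sized product in Caco-2, possibly by cleavage at a second motif. Whenever a mutant enters a new host, one must look along the whole precursor for other sites and check the conditioned medium.

Here the purified protein meets only beads and buffer, and it is full length both before and after binding. Thus M is negligible and T = P in every fraction.

Multiply each measured concentration by its volume. With E as the amount eluted and U as the amount in the unbound liquid and washes, the bound fraction is E / (E + U). Confirm recovery against the input, subtract the fraction bound by control beads, and report the result as binding of the mutant precursor.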